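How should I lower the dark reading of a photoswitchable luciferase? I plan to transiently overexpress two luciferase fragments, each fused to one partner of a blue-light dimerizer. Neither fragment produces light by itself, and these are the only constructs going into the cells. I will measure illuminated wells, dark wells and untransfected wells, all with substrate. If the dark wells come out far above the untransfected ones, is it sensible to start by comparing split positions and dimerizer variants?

Yes, start there. Your signal requires both fragments, so a dark reading above the untransfected wells means that they are coming together without illumination. The fragments might associate by themselves, or the dimerizer might bind in darkness, and your comparisons address both possibilities.

The time to look elsewhere first is when one component can generate the readout alone. That happens in light-inducible split-Cas13 RNA editors carrying an intact ADAR2 E488Q/T490A deaminase. When transiently overexpressed, that domain restores some stop-codon reporter signal without a guide or Cas13, and a tighter switch cannot remove that contribution. People using those editors should test the deaminase-bearing half without a guide before redesigning. You supply no editing enzyme, and the enzyme you do supply is itself split into inactive pieces.

Compare split positions with the dimerizer held constant, then dimerizer variants with the split held constant. Keep expression comparable and read every pair in both darkness and light. Choose the pair with acceptable background and enough illuminated signal for your assay.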